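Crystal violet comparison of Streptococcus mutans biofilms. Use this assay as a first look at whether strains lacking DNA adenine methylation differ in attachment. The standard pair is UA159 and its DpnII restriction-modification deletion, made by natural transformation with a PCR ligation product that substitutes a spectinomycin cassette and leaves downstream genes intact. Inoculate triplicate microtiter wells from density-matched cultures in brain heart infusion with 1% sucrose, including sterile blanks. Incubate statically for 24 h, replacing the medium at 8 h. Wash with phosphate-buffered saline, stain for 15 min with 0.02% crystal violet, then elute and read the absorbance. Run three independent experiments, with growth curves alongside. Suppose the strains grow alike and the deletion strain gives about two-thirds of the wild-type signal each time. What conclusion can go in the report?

I'll start with what the dye measures, which is the cells and matrix remaining after washing. Matched inocula and similar growth make a simple shortage of cells unlikely, and the blanks account for staining of medium and plastic. Would washing losses cancel between strains? They might not if the mutant's film is more fragile, but poorer retention under the same handling is part of the phenotype being sought. After 24 h in sucrose, I am looking at accumulated adherent biofilm, which includes glucan-dependent buildup as well as initial attachment.

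Next I wonder whether making the mutant could itself have cost a third of the signal. The replacement leaves downstream genes intact, and a substantial cassette burden would probably show in the growth curves. Altered neighbouring expression or a second mutation remains possible, but it would have to impair biofilm appreciably while sparing growth. Targeted replacement by natural transformation is not especially mutagenic, and nothing here points to such an accident. I consider it unlikely, and no obstacle to a first report.

The other difference is that the deletion removes the restriction enzyme along with methylation. That is a sensible construction, because DpnII cuts unmethylated GATC sites and would attack an unprotected chromosome. It leaves the strain comparison valid, and simply means I should name the whole deletion when describing the result.

I would write: "The DpnII restriction-modification deletion strain, which lacks the associated adenine methylation, formed about one-third less adherent biofilm than UA159 after 24 h in 1% sucrose, as measured by crystal violet in three independent experiments, with no apparent growth defect." I would add that this is consistent with a role for adenine methylation in biofilm attachment or accumulation. Restoring the methyltransferase activity alone would be the natural follow-up to establish that mechanism.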